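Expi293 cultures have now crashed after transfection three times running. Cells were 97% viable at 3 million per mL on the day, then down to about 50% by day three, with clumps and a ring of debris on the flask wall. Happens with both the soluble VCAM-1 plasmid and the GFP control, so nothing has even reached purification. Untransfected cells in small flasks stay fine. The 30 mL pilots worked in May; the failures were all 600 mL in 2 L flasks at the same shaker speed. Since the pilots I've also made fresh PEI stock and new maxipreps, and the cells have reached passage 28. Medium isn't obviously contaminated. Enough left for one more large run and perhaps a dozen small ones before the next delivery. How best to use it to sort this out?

Spend the small runs first. I'd suspect the new PEI, then maxiprep endotoxin, then poor aeration at 600 mL.

1. Run duplicate 30 mL cultures with no treatment, new PEI alone, new PEI with new DNA, and new PEI with May's or other trusted DNA. Add single flasks with half-dose complexes and with new DNA plus a trusted reagent. Read viability and GFP through day three.
2. If the new PEI kills with either DNA, remake or titrate it, starting near 3 µg per µg DNA and 1 µg DNA per mL. If only new DNA kills, reprep it endotoxin-free. If every transfection dies, try younger cells.
3. If all survive, blame scale and check shaker speed against flask size and orbit.

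Confirm the fix in your last two small runs, then split the large batch among smaller vented flasks.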